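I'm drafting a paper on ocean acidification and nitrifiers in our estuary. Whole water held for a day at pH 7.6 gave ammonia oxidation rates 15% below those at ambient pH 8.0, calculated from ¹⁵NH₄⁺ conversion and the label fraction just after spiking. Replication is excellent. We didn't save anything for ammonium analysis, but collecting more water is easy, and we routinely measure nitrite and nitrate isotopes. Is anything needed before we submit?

Yes. Regenerated ammonium may have diluted your tracer faster at low pH, imitating inhibition in every replicate. Repeat both treatments with paired bottles given equal ammonium and nitrite additions, labeling ammonium in one and nitrite in the other. Measure nitrite and nitrate concentrations and isotopes at four times, including zero.

In the nitrite-labeled bottles, ammonia oxidation equals Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(f × Δt), with f being nitrite's mean ¹⁵N fraction. Verify that lost nitrite label reaches nitrate. This estimate bypasses ammonium labeling, so claim inhibition only if it also drops.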